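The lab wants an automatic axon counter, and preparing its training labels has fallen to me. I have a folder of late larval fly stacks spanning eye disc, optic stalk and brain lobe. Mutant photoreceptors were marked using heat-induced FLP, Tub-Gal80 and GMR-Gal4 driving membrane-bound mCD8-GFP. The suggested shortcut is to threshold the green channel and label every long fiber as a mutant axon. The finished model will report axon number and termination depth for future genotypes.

Whatever I mislabel, the model will learn, so I need to ask whether green always means clonal. Here it does not. Bolwig's nerve is expected to escape Gal80 repression, leaving a fluorescent bundle through the stalk even in an animal without clones. Thresholding would teach the model to report an extra deep axon in every hemisphere.

I will give the nerve its own annotation class and draw it first. I can recognize it because it crosses the disc from the direction of the mouth hooks, connects to no disc cell body and terminates in the larval optic neuropil. That class stays out of both counts and depth measurements. A fiber earns the clonal label only if it joins a green soma in the disc. Stacks lacking the nerve get checked for tearing, shallow imaging or a missing driver or reporter.

For validation, I will collect full-genotype larvae that were never heat shocked. They let me verify the nerve's labeling, for which evidence is still slight. Wherever the disc has no labeled cells, the model must return zero clonal axons.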